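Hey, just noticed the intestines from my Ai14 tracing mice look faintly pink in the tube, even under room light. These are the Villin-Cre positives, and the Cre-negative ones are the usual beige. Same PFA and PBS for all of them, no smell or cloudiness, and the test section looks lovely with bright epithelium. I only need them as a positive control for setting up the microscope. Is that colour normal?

Yes, that's normal. Ai14 makes so much tdTomato that you can see its colour in ordinary light, and Villin-Cre switches it on in essentially the whole intestinal epithelium. Beige Cre-negatives and a bright test section are just what you'd expect, so go ahead and use them.

For setup, excite at about 554 nm or with the 561 nm laser, and collect around 570 to 630 nm. Start with low power or a short exposure, and use a Cre-negative section at the same settings to judge autofluorescence. This tissue is very bright, so recheck exposure and bleed-through on your real samples.

If they're still in PFA after an overnight fix, move them to PBS and keep them dark at 4°C, with 0.02% sodium azide for longer storage. For a lasting supply of control slides, sink a piece in 30% sucrose and freeze it in OCT, since paraffin processing largely destroys the native fluorescence.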